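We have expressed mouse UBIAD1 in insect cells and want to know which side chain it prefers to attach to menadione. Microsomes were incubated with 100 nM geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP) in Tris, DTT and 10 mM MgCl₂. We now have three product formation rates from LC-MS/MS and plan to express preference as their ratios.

Write each rate as v(m) = v(0) × f(m), where m is added magnesium. Then:

Measured GGPP/FPP ratio = unsupplemented ratio × f_GGPP(m)/f_FPP(m).

A shared buffer cancels out only if both factors match. For human microsomal UBIAD1, magnesium pushes GGPP's factor below one and those of FPP and GPP above one, so supplementation favors shorter donors.

Laboratories disagree, and mouse enzyme may differ. Recheck its pH optimum, then measure each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Report ratios in one buffer and at individual optima, stating the magnesium.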